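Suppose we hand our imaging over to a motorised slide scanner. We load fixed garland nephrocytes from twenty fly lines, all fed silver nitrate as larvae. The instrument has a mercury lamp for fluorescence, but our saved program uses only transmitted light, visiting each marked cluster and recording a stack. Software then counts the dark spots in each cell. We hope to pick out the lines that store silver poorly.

Notice that these cells never receive ultraviolet light. Their silver inclusions may therefore still be yellowish, and software seeking dark spots could score healthy lines as defective. Add a step to the program: after brightfield focusing, expose each cluster through the DAPI filter for about 10 seconds, then acquire the brightfield stack. This browns the inclusions permanently. Use identical illumination for all twenty lines and avoid overlapping exposures, since unequal doses can produce unequal colour. The best duration for this scanner is unknown, so first find when a spare control stops darkening.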